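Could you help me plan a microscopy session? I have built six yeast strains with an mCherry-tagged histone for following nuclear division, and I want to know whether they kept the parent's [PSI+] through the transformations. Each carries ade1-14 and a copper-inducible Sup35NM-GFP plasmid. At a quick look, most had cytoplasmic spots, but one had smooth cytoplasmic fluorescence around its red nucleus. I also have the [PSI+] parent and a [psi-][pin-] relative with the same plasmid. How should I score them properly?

You can use the standard foci assay with the strains you have. Smooth fluorescence is untrustworthy when mCherry is fused to Sup35NM itself, probably because cleavage releases soluble pieces that still shine. Your mCherry is on a histone and only marks the nucleus. Your prion reporter carries GFP, which is a suitable tag, so nothing needs rebuilding.

1. Grow the six strains, the parent and the negative relative to log phase in the same medium, maintaining selection for the plasmid.

2. Add 50 µM copper sulfate to all the cultures. Check the parent at intervals, and image the set at the earliest time that it has clear green foci. A short induction limits the formation of new aggregates. The parent must show foci for that session's negatives to count.

3. Use identical green-channel settings throughout. The red nuclei can help you locate cells, but they play no part in the prion call.

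4. For each strain, divide the number of cells with green foci by the number of green cells examined. Keep rings and rods out of the foci count and note them separately, because they point to new aggregation in a [psi-][PIN+] background.

5. Compare each fraction with the two controls. Score strains resembling the parent as [PSI+] and those resembling the negative relative as [psi-].

6. Confirm the calls with your ade1-14 marker, using uninduced cells. A [PSI+] strain should be white or pink on rich medium and grow without adenine, and it should lose that suppression after three passages on 4 mM guanidine hydrochloride. A [psi-] strain should already be red and require adenine.

If your smooth strain still matches the negative control, take the result at face value. It has lost [PSI+], and you should pick another transformant if you need the prion.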